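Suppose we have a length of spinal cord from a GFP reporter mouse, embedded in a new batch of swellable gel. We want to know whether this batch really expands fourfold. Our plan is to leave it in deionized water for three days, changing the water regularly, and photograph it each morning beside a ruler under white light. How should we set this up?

Ask yourselves what the camera is measuring. If we were recording this cord's fluorescence over three days, GFP would fade in plain water, and we would add 1% EDTP, or Quadrol, to the expansion and imaging water. But these are white-light pictures of a gel's edges. The brightness of GFP never enters the calculation, and the edges would be in the same place if it vanished altogether. So we use ordinary deionized water, wait until swelling stops, and divide the final width by the starting width.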